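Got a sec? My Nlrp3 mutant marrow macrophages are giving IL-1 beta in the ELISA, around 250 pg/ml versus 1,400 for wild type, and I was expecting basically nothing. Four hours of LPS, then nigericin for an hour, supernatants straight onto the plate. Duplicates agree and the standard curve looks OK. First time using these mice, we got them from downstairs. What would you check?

I'd check exactly which allele you've got first. A true Nlrp3 null should give essentially no nigericin response, but "mutant" could mean a disease knock-in, a floxed line with incomplete deletion or a splice-site allele that still makes some protein.

1. Ask downstairs for the full strain name and any Cre or induction requirement, then genotype your actual cells. That also catches a mouse mix-up or wild-type cells in the culture. If it's a splice-site allele, blot your LPS-primed macrophages for NLRP3 beside wild type and a validated deletion, since absence in another cell type may not hold in yours.

2. If they're true nulls, suspect pro-IL-1 beta from dying or detached cells, which many ELISAs detect. Spin supernatants at 500 g for five minutes before assaying, and check LDH release. If it's high, try 5 µM nigericin for 30 to 45 minutes.

3. Repeat both genotypes with untreated, LPS-only and LPS plus nigericin wells, adding a set given 1 to 10 µM MCC950 30 minutes before nigericin. A nigericin-dependent signal that MCC950 blocks means functional NLRP3 is present. A similar signal with LPS alone, unaffected by MCC950, points to precursor leakage. Measure TNF too, to confirm comparable priming.

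4. If it's still unclear, blot concentrated, serum-free supernatant for IL-1 beta and caspase-1. The 31 kDa precursor alone indicates leakage, whereas 17 kDa IL-1 beta with caspase-1 p20 indicates inflammasome activity.

If you saved LPS-only supernatants, run those today. Around 250 pg/ml there would mean your mutants aren't responding to nigericin at all.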